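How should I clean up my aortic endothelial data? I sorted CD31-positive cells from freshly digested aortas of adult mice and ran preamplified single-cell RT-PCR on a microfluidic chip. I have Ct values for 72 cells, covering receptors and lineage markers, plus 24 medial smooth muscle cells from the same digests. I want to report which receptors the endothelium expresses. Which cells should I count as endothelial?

**Best answer:** Your cells come from tissue dominated by smooth muscle, and preamplification makes even trace transcripts detectable. Every real endothelial cell may therefore show a little Myh11, so demanding Myh11-negative cells could leave you with none.

Take visually confirmed single cells expressing Gapdh and Hprt, and plot their Myh11 Ct beside that of your smooth muscle cells. If a clear gap separates the groups, try a cutoff halfway between their medians, provided it lands in that gap. Keep Cdh5-positive cells with a later Ct or no Myh11 signal. Drop those at smooth muscle strength, and flag overlapping cells as ambiguous. Ptprc can still exclude a cell by its mere presence.

Then check both lineages independently. Your retained cells should generally express Gpr116 and Eltd1, with little or no Lgr6 or Mrgprf. Strong signals from both pairs suggest a doublet.

Finally, move the cutoff by one or two cycles and see whether your receptor list holds. Evidence for this background is thin and its source is unresolved, so let your own plot decide.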